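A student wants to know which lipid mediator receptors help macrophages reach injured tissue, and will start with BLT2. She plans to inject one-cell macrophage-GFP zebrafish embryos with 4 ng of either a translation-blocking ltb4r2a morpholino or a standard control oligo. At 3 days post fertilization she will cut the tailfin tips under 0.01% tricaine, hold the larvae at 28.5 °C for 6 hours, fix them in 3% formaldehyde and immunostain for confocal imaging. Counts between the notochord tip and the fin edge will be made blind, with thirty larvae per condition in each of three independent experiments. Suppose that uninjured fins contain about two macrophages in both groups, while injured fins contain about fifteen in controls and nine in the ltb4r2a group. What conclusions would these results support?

I'll start with the size of the effect. Injury adds about thirteen macrophages in controls and seven in morphants, so recruitment falls by roughly 45%, or 40% on the raw counts.

What else could the handling do? Tricaine blocks sodium channels and might dampen wound responses, but both groups receive the same low dose, and controls recruit well. Formaldehyde can weaken GFP fluorescence, but immunostaining recovers the signal, and antibodies readily penetrate the thin fin. Staining would have to miss four in ten cells in morphants alone, and I see no reason for that.

The morpholino deserves more thought, because the standard control matches the injection and backbone chemistry but cannot match sequence-specific side effects. Toxicity could delay development, reduce macrophage numbers or impair circulation. To explain the result through supply alone, it would have to remove something like 40% of the available cells. Four nanograms is a moderate dose, and the equal uninjured counts argue against gross depletion, although two cells per fin is an insensitive measure. If the larvae look normal, I think general toxicity is the less likely explanation. A subtler off-target effect remains possible with any single oligo, which limits how firmly I can name the gene, though nothing here points to one.

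I would conclude that the ltb4r2a morpholino reduces macrophage accumulation at the wound at six hours without evidently changing resident fin numbers, which supports a contribution of BLT2 to recruitment as a first result. Before calling that established, she should check whole-larva macrophage counts and reproduce the effect with a mutant, a second non-overlapping morpholino or a rescue. The results do not identify the ligand or show that the receptor acts within macrophages themselves. The remaining recruitment could reflect either other signals or incomplete knockdown by day three.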